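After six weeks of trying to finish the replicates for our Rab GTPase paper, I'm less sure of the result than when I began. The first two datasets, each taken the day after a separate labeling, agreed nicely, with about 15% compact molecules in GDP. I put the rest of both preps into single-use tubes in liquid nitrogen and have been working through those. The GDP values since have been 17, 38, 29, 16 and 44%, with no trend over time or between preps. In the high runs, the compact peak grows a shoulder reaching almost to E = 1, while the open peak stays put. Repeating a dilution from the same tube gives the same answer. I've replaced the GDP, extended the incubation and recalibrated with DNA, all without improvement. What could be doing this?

My best bet is that freezing or thawing damages the protein in some tubes, and that your original 15% is right. Both unfrozen samples and two frozen ones agree, while the excess travels with the tube and has a different shape. That also explains why new GDP and recalibration changed nothing. Another GTPase, EF-Tu, can unpredictably develop a population at E = 0.9 to 1 when frozen after labeling, even flash-frozen in 25% glycerol. Such a population merges with the compact peak and inflates it.

The form of the damage is uncertain. One candidate is small aggregates, which put dyes on neighboring molecules close enough to give E near 1. Another is collapsed, misfolded monomer, perhaps after loss of magnesium and nucleotide, since empty Rabs are unstable and extra GDP may not rescue them. Oxidation is a further possibility if there are free cysteines.

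Start with your existing files. Compare shoulder bursts with open-state bursts for brightness, duration and, if recorded, stoichiometry. Brighter, longer bursts indicate aggregates, while ordinary ones favor damaged monomer. Then take a high-reading tube and measure it untreated, after 20 minutes at 100,000 g, and after 30 minutes with 5 mM DTT. Loss of the shoulder points to aggregation or disulfides, respectively. Small oligomers can survive the spin, so try size exclusion if it persists. Misfolded monomer should also fail to respond to exchange into a GTP analog.

The decisive test is to label a new batch, measure it unfrozen, and compare at least five aliquots frozen your usual way. If you need frozen backups, also try five with 10% glycerol, 5 mM magnesium chloride, 50 µM GDP and 0.5 mM TCEP in HEPES or Tris, since sodium phosphate acidifies on freezing. Keep the protein at micromolar concentration or add 0.1 mg/mL BSA. Snap-freeze identical volumes of about 20 µL in low-binding tubes, thaw quickly in your hand, and spin before diluting. These precautions may not prevent it, so check every thawed tube in GDP, and reject it if the fraction above 0.9 exceeds the range of your fresh replicates.

For the paper, the fastest route is probably two or three more independent labelings, kept unfrozen on ice in the dark and measured the next day, with all nucleotide conditions side by side. Report the storage effect and set aside the whole frozen series, rather than keeping only the tubes that agree. Cutting off the shoulder won't rescue those runs, because it would also remove real compact molecules.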